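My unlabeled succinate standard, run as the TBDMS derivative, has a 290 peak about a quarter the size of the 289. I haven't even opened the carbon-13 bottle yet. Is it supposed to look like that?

Yes, that's normal. The 289 ion, formed by loss of a tert-butyl group, contains 12 carbons and two silicons, whose natural isotopes put 290 at about 24% of 289:

- Carbon-13 contributes about 13%.
- Silicon-29 contributes about 10%, with a trace more from hydrogen and oxygen.

You should also see 291 at around 10%, largely from silicon-30.

Go ahead with the labeling, collecting 289 through at least 293, and correct for natural abundance with a program such as IsoCor, including the derivative's atoms. Run this standard with each batch. It should correct to nearly 100% unlabeled, and if it doesn't, check the formula you entered and dilute to rule out detector saturation.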